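Can a finding be repeatable and still fragile? The layer of a neural network that best matches a brain region's response to sound can stay the same across listeners. Switch from a metric that reweights the network's features to one that doesn't, and the winner may change.

Third molars, too, can reliably exceed a predicted size when measured by length, yet fall short by area, which brings in width. In each case, adding subjects leaves an influential choice untested.

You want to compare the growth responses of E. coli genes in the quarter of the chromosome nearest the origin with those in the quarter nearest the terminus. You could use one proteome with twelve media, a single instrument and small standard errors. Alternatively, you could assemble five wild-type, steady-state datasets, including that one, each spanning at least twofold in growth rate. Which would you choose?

Consider what each tidy result holds constant.

| Case | Varied | Held constant | At risk |
|---|---|---|---|
| Brain | Listeners | Metric | Best layer |
| Teeth | Specimens | Size measure | Direction of departure |
| Proteome | Media | Study | Signs of slopes |

Study-specific errors and conditions probably explain why slopes so often disagree. With one dataset, the origin's modest advantage could vanish or appear to belong to the terminus.

Choose the five datasets. Rival metrics ask different questions and are kept apart, whereas these slopes can be averaged across environments. In each dataset, regress log copy fraction on growth rate for slope k and standard error SE. For genes in at least three datasets, calculate Σ(k/SE²)/Σ(1/SE²), then compare the quarters. Repeat with about 100 random subsets of conditions at several sizes. If the standardized gap is still widening at full size, describe it as probably underestimated.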